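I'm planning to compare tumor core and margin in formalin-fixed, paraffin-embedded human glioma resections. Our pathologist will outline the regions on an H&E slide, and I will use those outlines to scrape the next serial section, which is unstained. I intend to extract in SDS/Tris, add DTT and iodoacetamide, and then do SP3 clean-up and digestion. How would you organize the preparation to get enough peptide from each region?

Reduce and alkylate in the lysate, just as you intend. That order causes heavy peptide loss when the fixed brain section being digested is itself H&E-stained, and such samples need washing on the beads first. Your H&E slide serves only as a map. The tissue entering the tube is unstained, so the standard preparation is right.

1. Dewax the serial section, align it with the marked slide and scrape core and margin into separate tubes. Record each area.
2. Heat in SDS/Tris using your established extraction for fixed tissue.
3. Bring the lysate to 10 mM DTT and hold it at 50 °C for 45 minutes.
4. Add iodoacetamide to 20 mM and leave it for 45 minutes at 22 °C, protected from light.
5. Capture the proteins on SP3 beads in acetonitrile, wash them and digest with trypsin.
6. Measure the peptide and inject equal amounts.

Keep each patient's core and margin in the same preparation batch, and run the whole series with your existing protocol.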